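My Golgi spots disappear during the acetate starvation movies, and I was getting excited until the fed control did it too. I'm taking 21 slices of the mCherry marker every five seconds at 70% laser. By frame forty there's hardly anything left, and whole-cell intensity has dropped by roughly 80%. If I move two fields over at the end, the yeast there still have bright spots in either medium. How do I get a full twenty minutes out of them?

You're bleaching the mCherry, so you need to spread much less light over the twenty minutes. The fed control fades, total intensity falls and unexposed neighbours stay bright, which together make that a safe diagnosis. You currently deliver 840 exposures in just over three minutes, and a full movie would take about 5,000.

I'd start with these changes:

- Take a stack every 30 seconds, which gives 41 time points and is enough to follow changes in spot number and distribution.
- Use about 11 slices at 0.5 µm spacing, which still covers a typical yeast cell.
- Drop the laser to 15 to 20% without lengthening the exposure. The spots only need to be reliably detectable, and 2 × 2 binning can help on a camera if your pixels are small.
- Find and focus cells in transmitted light, and use hardware focus holding if you have it.

Assuming that power scales with the percentage, that whole movie uses about an eighth of the light in your present forty frames. Try it on fed cells first, aiming for steady spot counts and less than about 20% loss of background-subtracted intensity. Check that buds keep growing too, since light damage can precede obvious fading. If they still fade, go to one stack a minute.

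Following individual cisternae needs a different approach, because they mature within a couple of minutes. For that, keep the five-second interval at low power and record two-minute movies of fresh fields at different stages of starvation. If the signal is too weak at a tolerable dose, retag with something brighter, such as mNeonGreen or mScarlet-I. Software bleach correction can't recover spots that have sunk into the noise.

If you only need population counts, the easiest route is one stack of a new field every two minutes in each medium. It's worth doing once anyway, because your unexposed starved cells keep their spots, so any real acetate effect over this period will be subtler than disappearance.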